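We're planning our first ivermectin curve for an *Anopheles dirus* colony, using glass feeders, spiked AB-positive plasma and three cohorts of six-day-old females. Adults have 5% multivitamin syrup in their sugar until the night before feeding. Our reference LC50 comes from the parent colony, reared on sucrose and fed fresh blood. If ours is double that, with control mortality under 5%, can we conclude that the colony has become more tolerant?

You would be crediting the animals with a difference when the test conditions differ too. Conditions that are harmless by themselves can alter sensitivity to a drug, so low background mortality doesn't make two assays comparable.

Both of your departures push towards apparent tolerance. Plasma kills fewer *An. dirus* than blood carrying the same ivermectin concentration, and vitamins up to the fast can raise its LC50 by around 70%. An unchanged colony could give your result.

There is no general plasma correction: in *An. minimus* the bias runs the opposite way, and the reason is unknown. Match the reference meal by mixing one part spiked plasma with 99 parts fresh blood. Restrict the syrup to the first 48 hours after emergence, followed by 10% sucrose, which appears to support survival with much less effect on the LC50. Include a sucrose-only group from the same cohort, and use that group for the direct comparison with the parent colony.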